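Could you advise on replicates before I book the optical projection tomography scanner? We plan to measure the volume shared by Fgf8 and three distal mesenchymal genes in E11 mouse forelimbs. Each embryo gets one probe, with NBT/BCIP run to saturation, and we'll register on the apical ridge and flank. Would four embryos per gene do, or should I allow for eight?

Before counting embryos, consider that your shared volume lies along an interface. Any measurement that smears an interface counts material outside it as inside, and does so in every replicate. Chemists measuring selenium within algae face this when surface-bound selenite enters each extract.

Your outside material is Fgf8 in the ridge. Saturated stain blocks the autofluorescence you register on, and the signal ends up in mesenchyme, with none of the outward gap people tend to predict. Resolution and landmark errors probably both contribute. Eight embryos would just estimate an inflated overlap more precisely.

Spend the first session on a staining series, choosing mesenchymal stains that preserve the anatomy. Move Fgf8 to peroxidase and fluorescent tyramide, without glutaraldehyde, which can reduce the spread. Then map four or more per gene and take voxel medians. Include a strictly mesenchymal marker abutting the ridge: its overlap with Fgf8 indicates your error. Warping still can't dependably split touching layers, so report overlaps of that depth as unresolved and reserve time for sections.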